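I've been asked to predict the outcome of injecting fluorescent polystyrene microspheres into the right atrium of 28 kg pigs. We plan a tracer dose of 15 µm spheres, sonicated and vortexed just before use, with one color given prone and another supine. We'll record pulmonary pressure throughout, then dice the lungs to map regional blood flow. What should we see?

Clumping is the usual concern, but dispersing the spheres immediately beforehand takes care of it.

We are sending small particles down branching vessels, so they will pass through the wide ones and stop in the narrow ones. That defeats an experiment whose aim is to block the large arteries. Beads undershoot as a model of severe proximal pulmonary hypertension, whereas repeated sessions of 15 cm silk strands alone make lasting central plugs, probably by tangling.

But our aim is a flow map. Peripheral trapping is the very basis of that method: each piece of lung catches spheres in proportion to its perfusion, and a tracer dose blocks too few vessels to disturb the circulation.

I expect open lobar arteries, essentially unchanged pressure, and fluorescence proportional to local flow in each posture. We'll use the microspheres as planned.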